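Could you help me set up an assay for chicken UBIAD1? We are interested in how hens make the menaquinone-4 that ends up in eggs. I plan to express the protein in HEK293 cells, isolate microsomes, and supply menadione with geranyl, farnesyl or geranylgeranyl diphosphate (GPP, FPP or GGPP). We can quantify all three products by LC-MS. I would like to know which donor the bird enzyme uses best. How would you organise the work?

Most people would borrow a standard prenyltransferase buffer, magnesium included, and use it for all three donors. I would first find out what magnesium does to each reaction. With human UBIAD1 in insect-cell microsomes, adding up to 30 mM increases the GPP and FPP products but cuts menaquinone-4 formation from 100 nM GGPP. The buffer alone makes the shorter donors look better.

You have a different species and host, so treat that as a possibility to test. Labs disagree even on the human protein, which is stimulated by magnesium and prefers neutral pH when purified from yeast and given 10 µM GGPP.

Here is the order I would follow.

1. Establish a measurable signal. You could borrow the human microsomal conditions as a first try: 5 µg protein in 1 mL of 100 mM Tris-HCl at pH 8.5, with 1 mM DTT and 100 nM each of deuterated menadione and donor, for three hours at 37 °C. Try tubes with and without magnesium. Include empty-vector microsomes, since HEK293 cells have their own UBIAD1.

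2. Give each donor its own series of 0, 0.1, 1, 10 and 30 mM added MgCl₂. This is the essential experiment, and the zero tells you whether supplementing helps at all. Activity there won't prove metal independence, because membranes can bring magnesium along.

3. Compare pH 7.0 with 8.5. If you change the pH or raise the donor concentration, repeat the series.

4. Wherever magnesium matters, test NaCl at the same ionic strength, which takes three times the molar concentration. If it acts similarly, the effect isn't specific to magnesium.

5. Rank the donors in one common buffer and again under each one's best conditions, giving the magnesium for both rankings.

For the rest of the project, supplement the reactions that improve, leave magnesium out of those that decline, and use whatever tested level is convenient for any that don't respond.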